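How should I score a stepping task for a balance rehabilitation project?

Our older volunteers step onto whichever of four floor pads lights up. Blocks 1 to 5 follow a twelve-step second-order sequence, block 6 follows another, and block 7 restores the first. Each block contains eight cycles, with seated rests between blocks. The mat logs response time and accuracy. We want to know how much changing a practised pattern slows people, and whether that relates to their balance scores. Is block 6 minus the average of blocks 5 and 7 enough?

Report that number, but expect it to be too small. People can begin adjusting to a replacement pattern within two or three cycles, so much of block 6 may come after the worst disruption. They must then readjust in block 7, which slows your reference. Both effects shrink the difference, so score the phases separately.

1. Commit to an early window before looking. Two cycles' worth is reasonable. Skip the first two steps, which cannot be predicted in a second-order sequence, and use steps 3 to 26.
2. Find each volunteer's median correct response time for every cycle in blocks 5 to 7, and plot the group curve.
3. Calculate your main outcome: **initial cost = early block 6 median − baseline median**. The baseline is normally the closing cycles of block 5. If sitting down makes people start training blocks unusually fast or slow, use steps 3 to 26 of block 5 instead.
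4. For adaptation, subtract the median of block 6's last 24 steps from its early median. Then subtract the equivalent difference in block 5 to allow for drift, such as tiring legs.
5. Describe recovery by comparing each cycle of block 7 with baseline. If you use that block for drift correction, drop its first three cycles.
6. Subtract the whole-block cost from the initial cost, using comparable baselines, to estimate how much pooling hid. If block 6 is flat, favour the more precise whole-block score.
7. Check split-half reliability before correlating anything with balance, because short windows are noisy.

These windows come from limited eye-movement evidence in young adults and have not been validated for stepping. Also, speeding up could simply mean dropping old expectations, and even initial cost is not pure sequence knowledge. To distinguish strategies, record predictions, such as where people look before each pad lights.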